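A film of agarose keeps marine microbes in place on a filter. Apply it before fluorescent labelling, though, and the background brightens, possibly because the gel holds on to dye. Faint cells disappear, and you underestimate how many are active.

Or take bare lipid vesicles, used as artificial cell surfaces. Antibody fragments bearing aromatic groups can coat them with no target present, probably at exposed greasy patches, so targeted binding is overstated. In both cases, a material chosen as a neutral support seems to gather the very molecule that gives the signal.

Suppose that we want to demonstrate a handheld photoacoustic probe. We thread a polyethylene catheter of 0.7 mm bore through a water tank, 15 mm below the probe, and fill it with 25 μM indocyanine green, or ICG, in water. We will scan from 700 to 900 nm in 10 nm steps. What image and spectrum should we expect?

That catheter has about fourteen times as much wall per volume as a centimetre cuvette. The wall corresponds to the gel or vesicle, and ICG to the label. If dye collects there, the edge will be too bright, and the spectrum may misrepresent the solution.

No analogy tells us which way a peak will move. We have to know that aqueous ICG adsorbs to PTFE, where it apparently aggregates, producing a ring, more evenly matched bands, and a shift from 780 to about 800 nm. Polyethylene may behave differently, so we check.

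We fill identical catheters with water and with copper and nickel sulfate matched to the dye's peak absorbance, and scan everything together. If only ICG forms a ring, that indicates adsorption. If all the absorbers do, we suspect detector bandwidth or reconstruction. Then we calibrate on copper and compare nickel with its cuvette spectrum. If nickel agrees and ICG doesn't, we investigate the dye and catheter.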